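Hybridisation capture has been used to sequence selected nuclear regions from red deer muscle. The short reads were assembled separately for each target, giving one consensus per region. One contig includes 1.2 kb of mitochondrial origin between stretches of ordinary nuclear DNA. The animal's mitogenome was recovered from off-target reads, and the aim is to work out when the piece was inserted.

Let the insert truly differ from modern mtDNA at a fraction d of sites. The library contains both molecules, and a short mitochondrial read can align within the insert. Suppose such reads win the consensus at a fraction w of the differing sites. The observed divergence is then (1 − w) × d.

Because age is roughly proportional to divergence, it shrinks by the same factor. With d = 0.10 and w = 0.8, identity reads 98% and the date is fivefold too young. The flanks have no mitochondrial competitors, so they look correct regardless.

One consensus cannot separate small d from large w. Orthologues, however, have nearly the same d, whereas w depends on the library and software. This gives the test: find the flanks in independent deer assemblies, align each enclosed copy to the same doubled mitogenome, and compare identities. An excess of several points marks a suspect sequence.

This model is plausible rather than proven, and w is usually negligible. Where copies conflict or no others exist, sequence an amplicon primed in both flanks. Calculate an age only from corroborated bases, and otherwise state that the insert may be far older than it looks.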